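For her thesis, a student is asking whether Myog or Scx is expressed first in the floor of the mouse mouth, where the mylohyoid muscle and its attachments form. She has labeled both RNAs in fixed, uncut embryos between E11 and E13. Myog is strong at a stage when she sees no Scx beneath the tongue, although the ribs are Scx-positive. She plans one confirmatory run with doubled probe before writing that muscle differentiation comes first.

**1. Would the planned run justify her conclusion?**

It would not. A whole mount may leave weak early expression in dense facial mesenchyme undetected, so the fainter gene seems to start later than it does. This can persist at higher probe concentrations. Rib staining demonstrates detection in ribs and cannot certify absence beneath the tongue. She needs to change the preparation and time both genes with hybridization chain reaction (HCR) on fresh-frozen sections.

**2. How should she carry this out?**

She dissects rapidly in chilled RNase-free PBS and stages each embryo by its anatomy. Crucially, the heads remain unfixed when she embeds them in OCT and freezes them on dry ice for storage at −80°C. She mounts an unbroken series of 12–20 µm sections on charged slides, covering the whole floor of the mouth.

Using conventional starting conditions, she fixes the sections in cold 4% paraformaldehyde for roughly 15 minutes. Four ethanol baths follow (50%, 70%, 100%, and 100%), lasting five minutes apiece, and then a PBS rinse. She initially leaves out protease. She prehybridizes for 10–30 minutes at 37°C, hybridizes both probe sets at 4–16 nM, washes, and amplifies. Contrast against background in the youngest positive mouth floor determines the final probe concentration. Scx gets a low-autofluorescence channel, and all confocal images share the same settings.

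**3. What may she then claim?**

She may report each gene's earliest detection on fresh-frozen sections, provided that it exceeds adjacent no-probe controls in several embryos. She must revisit the whole-mount negatives and work back to a section-negative stage, or else report "at or before." Detection at the same stage leaves the order open. Calling the Scx cells tendon precursors also requires positional evidence and other markers.

She should not assume a standard whole-mount delay, since the evidence covers just one gene in one region and the cause is unproven. Her own stage-matched preparations will show whether a delay occurs here.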